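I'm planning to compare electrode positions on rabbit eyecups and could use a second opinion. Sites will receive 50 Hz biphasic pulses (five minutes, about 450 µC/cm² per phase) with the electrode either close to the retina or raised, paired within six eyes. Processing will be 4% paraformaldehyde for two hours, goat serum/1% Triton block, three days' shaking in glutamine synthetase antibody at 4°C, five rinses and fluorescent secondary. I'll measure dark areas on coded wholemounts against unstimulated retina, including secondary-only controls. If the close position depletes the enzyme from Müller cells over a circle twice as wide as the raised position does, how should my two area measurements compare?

The close position should give about four times the dark area of the raised position, because a circle's area scales with the square of its diameter. For illustration, circles 0.4 and 0.2 mm across would measure about 0.126 and 0.031 mm².

Could injured tissue wash away and leave holes that pass for enzyme loss? To distort that ratio, pieces comparable in size to the lesions would have to detach, extend beyond the depleted zone and go unnoticed. Two hours in 4% paraformaldehyde crosslinks tissue as thin as retina before any detergent or shaking, and the remaining steps are routine wholemount handling. A real hole would also be evident as you focused through it, with torn edges and no tissue background. I wouldn't expect this to affect your comparison.

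Apply the same threshold relative to unstimulated retina at every site, calculate the close-to-raised ratio within each eye, and summarise the six ratios with a geometric mean. It should come out near 4:1.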